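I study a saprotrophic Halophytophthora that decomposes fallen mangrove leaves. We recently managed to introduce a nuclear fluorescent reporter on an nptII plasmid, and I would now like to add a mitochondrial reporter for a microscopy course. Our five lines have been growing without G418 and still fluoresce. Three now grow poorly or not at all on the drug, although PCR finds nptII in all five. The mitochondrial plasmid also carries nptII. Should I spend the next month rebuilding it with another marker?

Genomic PCR shows that a resistance gene is present, whereas survival on G418 depends on whether it is expressed. In Phytophthora sojae, a line whose nptII has gone completely silent can be selected again, because a fresh copy still works and the old one contributes negligible background. A partly silent line instead gives many false positives. The evidence is thin even in that species and may not carry over to yours, so run these checks before deciding to rebuild.

1. Continue passaging the three candidates without drug, checking that they keep their nuclear fluorescence.
2. Plate them beside wild type and a resistant line at the G418 concentration that reliably stops your wild type. The P. sojae dose is 50 μg/ml, but yours may differ. Reject any line that grows, however poorly. This is the distinction that matters most.
3. Run RT-PCR for nptII on the remaining lines, with actin to check the RNA and a resistant line as the positive control. Accept only those with no detectable transcript, regardless of their genomic band.
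4. Take protoplasts through your procedure without plasmid. They must regenerate well on plain medium and give no colonies on G418. Otherwise, try another line or subculture longer and test again.
5. Transform a qualifying line with your existing mitochondrial plasmid at the same drug concentration, including another no-plasmid control. Transform wild type in parallel to see whether your recipient yields fewer colonies.
6. If the control is blank, treat the colonies as probable new transformants. Purify them through single zoospores and use PCR specific to the mitochondrial construct, since nptII primers cannot distinguish the two rounds.
7. Confirm that both reporters are expressed at the stage your students will observe, because an inserted construct may be silent.

Rebuild the plasmid if no line passes these checks, or if qualifying lines repeatedly fail to give expressing transformants while wild type succeeds.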